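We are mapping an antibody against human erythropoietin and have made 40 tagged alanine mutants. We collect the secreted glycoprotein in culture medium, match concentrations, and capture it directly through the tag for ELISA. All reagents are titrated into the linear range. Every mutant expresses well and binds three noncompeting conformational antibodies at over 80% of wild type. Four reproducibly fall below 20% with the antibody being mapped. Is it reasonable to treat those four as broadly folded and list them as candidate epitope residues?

Yes, that is the standard interpretation, and it fits here. Retained binding can mislead when a membrane glycoprotein is extracted with detergent and enriched on lectin. Mutants may then look intact on a plate yet impaired in cells, so claims about their folds need a second format.

Erythropoietin is soluble, and you capture it straight from the medium by its tag. It has no membrane setting to lose and undergoes no detergent extraction or glycan selection. Your titrations also address the risk of excess reagent concealing partial losses.

Proceed with the ordinary analysis. Subtract the mock-medium signal from both mutant and wild type, divide the first result by the second, and multiply by 100. You would suspect global misfolding if all the conformational antibodies dropped under 50%, which none of your mutants shows. Your four meet the candidate rule of under 25% for the test antibody and over 75% for noncompeting controls.

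Finally, locate them on the structure. An exposed cluster supports an epitope, whereas a buried residue may support the site from behind.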